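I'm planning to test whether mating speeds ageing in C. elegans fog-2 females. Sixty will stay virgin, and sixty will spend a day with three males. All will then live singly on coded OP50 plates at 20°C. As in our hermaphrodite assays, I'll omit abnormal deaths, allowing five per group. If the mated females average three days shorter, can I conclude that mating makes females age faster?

Biased scoring is the usual objection, but your coded plates deal with that.

I would ask instead about the five omissions, a figure transferred from one class of subject to another. Such figures carry their source's properties with them, and make the newcomer seem more familiar than it is. Colloid chemists meet this when they scale from long polymers to find the dose of short ones that will clump coated beads. The prediction is far too low, possibly because short chains slip into the coating.

Your source is the self-fertile hermaphrodite, which seldom dies abnormally. Females can behave quite differently. More than half of virgins can rupture at the vulva, perhaps from retaining oocytes, although hardly any dry on the wall. One day of mating almost eliminates rupture, yet can cost half the group through internal hatching. You could be comparing two differently selected sets of about 25 worms, and mistaking selection for ageing.

The three days would therefore apply only to females that escaped both fates. Other labs' experience is mixed, so follow a pilot to the last death to learn your own rates. Provisionally assume 40–45% retention, and start about 115 per group to obtain at least 45 deaths from old age. Tabulate exclusions by cause, since matching totals can conceal different losses. Censoring may be biased too, so repeat the comparison with rupture and hatching counted as deaths, and report both results.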